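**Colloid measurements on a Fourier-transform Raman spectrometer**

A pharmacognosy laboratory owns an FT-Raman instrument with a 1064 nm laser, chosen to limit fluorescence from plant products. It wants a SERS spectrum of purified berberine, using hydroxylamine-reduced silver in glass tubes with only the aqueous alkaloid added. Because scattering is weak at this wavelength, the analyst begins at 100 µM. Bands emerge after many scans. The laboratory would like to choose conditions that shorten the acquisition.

The largest gain is likely to come from using about a hundred times less berberine. The cationic alkaloid aggregates the silver, and the clusters it produces matter more than the number of molecules supplied. The signal is greatest near 1 µM, several times lower at 10-100 µM and undetectable at 0.1 µM. This shape holds at 1064 nm just as at 532 and 785 nm, although enhancement is greatest at 785 nm. Too little berberine probably leaves the particles charged, while an excess may reverse their charge, but this explanation is unconfirmed.

Begin by adding one volume of 20 µM stock to nineteen volumes of fresh colloid, at about 1 mM silver, and measure immediately. Do not derive the dose from the monolayer expression c = Nπd²/a, with N the molar particle concentration, d the diameter and a the molecular footprint. Uncertainty in N spreads the answer from roughly 0.2 to 5 µM.

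The optimum is known only approximately, for one recipe in water, and salt, coatings or crude extracts may move or abolish it. To check it, prepare 0.1, 1, 10 and 100 µM mixtures, then add points around the best. Compare the area from 1242 to 1308 cm⁻¹. Keep both the starting age and the number of scans constant, and expect repeats to differ by 5-10%. Confirm that other normalised bands follow the same curve, which argues against reorientation of the molecules.

Record the extinction of each mixture and look for the strongest band near 700 nm. A colour change or the mere appearance of this band is insufficient, as overdosed samples aggregate too.

Thereafter, try a lower dose before condemning a weak batch, and compare batches at one concentration. The enhancement factor, (I_SERS/c_SERS)/(I_Raman/c_Raman), includes unadsorbed molecules and therefore penalises excess. Measure any unknown alongside a dilution, since the same intensity can occur on both sides of the maximum.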